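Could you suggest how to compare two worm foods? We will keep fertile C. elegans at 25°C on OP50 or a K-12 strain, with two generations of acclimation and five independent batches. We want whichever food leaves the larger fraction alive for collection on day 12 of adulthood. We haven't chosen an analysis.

Your outcome combines deaths from different ages, and totals can hide opposing changes. In inflamed mouse lungs, for instance, one kind of dendritic cell can increase while another is depleted, leaving the count level. Worm diets at 25°C mostly alter early mortality, and later deaths can obscure that in a logrank test.

That misleads you only if you care about the hidden part. You need the fraction alive on one day. If an early advantage has vanished by then, it really does give you no extra worms.

Simply calculate the fraction of starting worms available on day 12 for each food in each batch. Report the mean paired difference with its confidence interval, and choose on that.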